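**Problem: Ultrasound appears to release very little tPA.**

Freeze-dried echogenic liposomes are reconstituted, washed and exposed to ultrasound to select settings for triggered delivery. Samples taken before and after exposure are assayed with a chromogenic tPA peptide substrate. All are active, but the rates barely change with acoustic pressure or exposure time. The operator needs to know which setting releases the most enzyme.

**Likely cause:** Enclosed tPA may already be cleaving the peptide. Opening the liposomes, whether by sound or detergent, then adds little signal even when release is substantial.

**Remedy:** Follow the loss of protection from PAI-1, which cannot reach enclosed enzyme.

1. Split every sample four ways at matched volumes: untreated (A), inhibitor only (B), detergent only (C), and detergent followed by inhibitor (D).
2. Use 0.5% Triton X-100 and a two- to fourfold molar excess of active PAI-1, each for five minutes.
3. Dilute into the assay's proportional range and measure initial slopes at 405 nm.
4. Calculate percent enclosed as 100 × B/A. Its fall after ultrasound estimates release, provided total activity holds steady.

**Do not reject a run because B stays active.** That signal is the quantity you need. Confirm that it resists additional PAI-1, that free tPA is almost fully blocked, and that D is only a few percent of C.

**Caution:** Not every laboratory sees such free substrate access. Adjust C for Triton's effect on free enzyme. If it still clearly exceeds A, use the adjusted value in 100 × [1 − (A − B)/C].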